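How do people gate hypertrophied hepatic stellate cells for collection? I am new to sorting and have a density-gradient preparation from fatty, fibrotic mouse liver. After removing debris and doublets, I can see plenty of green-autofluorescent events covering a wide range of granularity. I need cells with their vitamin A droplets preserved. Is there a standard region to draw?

Best answer: Take the middle of the side-scatter range within your green-bright population, and give the region a firm top edge. Reaching higher for extra droplets backfires, since those events mostly arrive opaque, with fluorescence throughout the cytoplasm. Switch side scatter from log to linear to see the bands, and use the 561 nm laser if you can. About half of what you collect will be intact, with considerable variation. There is no universal cutoff, so look at sorted samples from each band and stop where opaque cells start outnumbering intact ones.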